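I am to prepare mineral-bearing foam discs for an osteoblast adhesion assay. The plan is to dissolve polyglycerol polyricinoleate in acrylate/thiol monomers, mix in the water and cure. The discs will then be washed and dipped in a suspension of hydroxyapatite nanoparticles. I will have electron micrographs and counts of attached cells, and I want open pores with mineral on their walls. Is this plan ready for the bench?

My ingredient list reminds me of a timing problem. When coated hydroxyapatite and a little surfactant stabilize one of these emulsions together, adding the surfactant just ahead of the last water gives stability and, at moderate particle loads, linked pores. Tentative evidence says that putting it in first prevents a stable emulsion and putting it in last leaves the pores shut. Labs don't all get the same result, so with that formulation I would compare the three orders myself.

But when does my mineral arrive? It goes on in the dip, after the polymer has set. No particles are present while the droplets form, so the surfactant is the only stabilizer. Whatever causes the timing effect in mixed systems, I have no second stabilizer to schedule around, and holding the surfactant back would only leave my first droplets unprotected.

I will dissolve it in the monomers at the outset, add the water, cure, wash and dip as planned. Then I will image the pores and coating and run the adhesion assay.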